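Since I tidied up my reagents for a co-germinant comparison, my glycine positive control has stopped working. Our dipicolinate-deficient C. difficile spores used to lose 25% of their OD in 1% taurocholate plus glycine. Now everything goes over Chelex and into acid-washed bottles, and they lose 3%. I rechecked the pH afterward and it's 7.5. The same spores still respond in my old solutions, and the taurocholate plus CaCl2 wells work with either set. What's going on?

Your old solutions probably supplied trace calcium, which Chelex removed. Germination appears to need low-micromolar calcium, perhaps as a cofactor, far below the millimolar levels at which it acts as a co-germinant. Dipicolinate-deficient spores carry little of their own, and your CaCl2 wells cover both needs. Taurocholate is a likely source.

To check, titrate CaCl2 into the clean reagents at 0, 3, 10, 30, 100, 300 and 1,000 µM, with and without glycine. Rescue by a low dose that does little without glycine supports this. EGTA should also silence the old solutions, often near 5 µM, so titrate from 0 to 50 µM and try equimolar calcium for rescue.

If glycine adds nothing at any dose, it may have been lost or diluted on the resin, so try fresh, untreated stock. Filter the treated solutions too, since stray beads will bind added calcium.

Use untreated reagents for your comparison and call the baseline "no added calcium." If you keep the clean set, add the lowest rescuing dose across all amino acids. Run wild-type spores alongside.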